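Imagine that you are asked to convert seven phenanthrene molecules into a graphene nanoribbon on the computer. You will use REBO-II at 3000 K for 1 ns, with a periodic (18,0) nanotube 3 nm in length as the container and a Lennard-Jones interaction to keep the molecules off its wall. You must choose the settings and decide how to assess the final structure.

Question 1. How does the final structure arise, and what limits it?

Answer. Molecules lose hydrogen and their carbon skeletons link up. Under standard parameters, the hydrogen still attached keeps this from finishing in a nanosecond. Heating further is known from practice to destabilize the container.

Question 2. Why not make the C–H bonds much weaker?

Answer. Only a thin range of weakening gives good ribbons. Just past it, carbon can gather into clumps or seal itself into cages. Loss of the hydrogen that caps the edges might explain this, although carbon with no hydrogen at all can still form a flat, defective ribbon.

Question 3. What should you set, measure and adjust?

Answer. Take the attractive C–H exponent from 1.4344 to 1.54 Å⁻¹, giving an isolated bond of roughly 3.8 eV. Preserve the other parameters and all the hydrogen. Because hexagons occur in cages as well as ribbons, pair their count with the guest atoms' mean distance from a best-fit plane. Increase the exponent by 0.01 when hydrogen-rich fragments survive, and decrease it by 0.01 when the product clumps or curls.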